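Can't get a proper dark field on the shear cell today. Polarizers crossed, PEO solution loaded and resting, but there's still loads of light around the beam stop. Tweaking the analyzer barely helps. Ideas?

My first suspect is strain birefringence in the cell windows, usually from tight clamping or a temperature change. It makes the light elliptically polarized, which no analyzer angle can cancel. Relaxed, clear PEO solution shouldn't do that.

First turn off auto exposure and block the laser. Any remaining glow is room light or camera background. Then go in this order:

1. Take the cell out of the beam and cross the polarizers. If it won't go dark, check that the beam hits the stop squarely, no reflections bypass the analyzer, and nobody has left a waveplate or plastic cover between the polarizers.

2. Put the cell back, clean and filled with water. If the light returns, loosen the window mounts, retighten gently and evenly, and allow 15 minutes for the temperature to settle. Leakage that changes with clamping means strain, while speckles or streaks mean dirt, dried PEO or scratches.

3. If only the PEO is bright, look for haze or bubbles, and spin it at a few thousand g for ten minutes before reloading slowly. A glow that fades by itself is loading stress, which can linger in concentrated, high molecular weight solutions.

If the windows still leak, rotate polarizer and analyzer together, keeping them crossed, until they line up with the strain axis, or try another spot on the glass. A small, steady remainder can be subtracted as background, provided it isn't saturating.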